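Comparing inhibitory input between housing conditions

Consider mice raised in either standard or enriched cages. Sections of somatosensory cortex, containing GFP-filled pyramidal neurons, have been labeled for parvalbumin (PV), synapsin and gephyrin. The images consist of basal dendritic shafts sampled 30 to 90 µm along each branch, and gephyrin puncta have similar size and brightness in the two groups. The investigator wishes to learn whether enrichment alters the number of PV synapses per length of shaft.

The suitability of a postsynaptic marker depends on where the synapses lie. On neocortical cell bodies, up to about a third of PV synapses have no detectable gephyrin. Counts that include somata, particularly those comparing them with dendrites, therefore call for a receptor marker. The present images contain only dendritic shafts, where the expected loss is nearer a tenth, and nothing in the staining suggests that it differs between groups. The conventional gephyrin count is a reasonable choice.

Working blind to housing, trace each shaft and set punctum thresholds relative to background. Record a synapse wherever a PV bouton contains synapsin, touches the shaft, and adjoins a gephyrin punctum belonging to that dendrite in three dimensions. An edge separation of no more than 0.15 µm is a useful starting criterion. Subtract the coincidental matches found after translating the gephyrin image, and divide by traced length.

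Compare the groups with animals as the replicates, and confirm that moderate threshold changes preserve the conclusion. The report should note that absolute densities are modest underestimates.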